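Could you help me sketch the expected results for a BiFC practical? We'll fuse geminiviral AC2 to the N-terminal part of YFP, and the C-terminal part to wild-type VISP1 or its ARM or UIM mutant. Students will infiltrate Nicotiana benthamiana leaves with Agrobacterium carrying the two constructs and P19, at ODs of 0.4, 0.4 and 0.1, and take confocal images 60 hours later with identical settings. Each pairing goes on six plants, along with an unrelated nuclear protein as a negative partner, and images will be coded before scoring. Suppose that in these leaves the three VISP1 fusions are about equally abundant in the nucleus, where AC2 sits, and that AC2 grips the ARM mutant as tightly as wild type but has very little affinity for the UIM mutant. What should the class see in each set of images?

The straightforward expectation is that fluorescence follows binding. AC2 should bring the YFP halves together with wild-type VISP1 and the ARM mutant, but rarely with the UIM mutant.

What could undo that reading is a mutant that is poorly made or quickly degraded, because an absent protein gives the same dark image as one that cannot bind. For that to explain the result, the UIM fusion would have to be much scarcer where AC2 sits. Here all three fusions are about equally abundant in the nucleus, so each has the same opportunity to meet AC2, and the difference comes down to affinity.

With wild-type VISP1, the class should see clear yellow fluorescence in the nuclei of many epidermal cells. The ARM mutant should look much the same, in both brightness and the number of positive nuclei. The UIM mutant should give dark or faint nuclei, close to the unrelated nuclear partner. Both of those sets may show a little signal, since YFP halves occasionally assemble by chance and then stay together. Brightness will vary between cells and leaves, so have students compare coded scores across all six plants.

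The expected pattern therefore holds, with two bright sets and two near background. Students can conclude that association with AC2 depends on an intact UIM and tolerates the ARM mutation.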